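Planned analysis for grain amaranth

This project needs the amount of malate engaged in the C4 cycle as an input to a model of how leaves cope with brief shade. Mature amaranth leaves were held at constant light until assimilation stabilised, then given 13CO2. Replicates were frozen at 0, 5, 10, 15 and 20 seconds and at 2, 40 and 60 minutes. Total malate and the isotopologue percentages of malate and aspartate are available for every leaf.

We will regress percent unlabelled malate on percent unlabelled aspartate across individual leaves from the first 20 seconds, and take 100 minus the intercept as the active percentage. Aspartate is made from the same oxaloacetate and should be almost entirely active, so its complete labelling marks the point at which photosynthetic malate should also be fully labelled. The model input will be total malate multiplied by this percentage over 100, with its confidence interval.

The labelled share at 40–60 minutes will serve only as an upper bound. Even if stable, it can include malate labelled slowly outside photosynthesis, which would exaggerate the modelled pool.

Experience with this approach comes from grasses, and results are mixed. We will therefore check that unlabelled aspartate falls in one phase to below roughly 10–20% by two minutes, inspect the early residuals for curvature, and run the model with both estimates to see whether the difference matters in amaranth. Substantial inactive aspartate would bias the regression estimate upwards, while slower malate turnover would bias it downwards.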